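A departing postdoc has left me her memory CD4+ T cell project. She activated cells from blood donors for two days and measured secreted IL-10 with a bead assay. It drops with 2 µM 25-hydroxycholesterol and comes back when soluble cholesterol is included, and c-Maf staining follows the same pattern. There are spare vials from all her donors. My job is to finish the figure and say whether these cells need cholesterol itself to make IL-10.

My first instinct is to say yes, since she took something away and put it back. That only follows if the pathway was still shut down after the addition. Feedback would predict so, yet in activated T cells soluble cholesterol can bring the repressed SREBP-2 genes back up. The reason is unknown and it may depend on the preparation and timing, so I have to look in her system.

The essential panel is therefore RNA from the double treatment. I'll thaw each donor's cells and split them among vehicle, 25-HC, cholesterol and both, collecting supernatant and RNA together. For LDLR, HMGCS1, FDFT1 and DHCR7, I'll plot 2^(−ΔCt) divided by that donor's vehicle value, where ΔCt is the gene's Ct less the reference Ct.

Should IL-10 return with the genes still down, I can argue for probable bypass. Should everything return together, the cells might be using the added cholesterol, making their own again, or simply no longer responding to 25-HC. Intermediates would remain in play.

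A second panel will use atorvastatin doses around 5 µM, each with or without 250 µM mevalonate. Suppression that mevalonate relieves would support a requirement for pathway activity. Adding mevalonate to 25-HC is less informative, as later enzymes are repressed too.

Then come the branches. Do prenyltransferase inhibitors reproduce the statin effect? Does farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol relieve it? I also need a cellular cholesterol measurement under 25-HC, because nobody has shown that it falls. A bulk assay won't resolve separate membranes, so I can't rule out supply on that alone.

If the transcripts do rebound, the legend will read, "Cholesterol counteracted 25-HC, and IL-10 tracked expression of the biosynthesis pathway." Her c-Maf staining makes it a possible mediator and no more. Any statement about synthesis rates must wait for a labelled tracer.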